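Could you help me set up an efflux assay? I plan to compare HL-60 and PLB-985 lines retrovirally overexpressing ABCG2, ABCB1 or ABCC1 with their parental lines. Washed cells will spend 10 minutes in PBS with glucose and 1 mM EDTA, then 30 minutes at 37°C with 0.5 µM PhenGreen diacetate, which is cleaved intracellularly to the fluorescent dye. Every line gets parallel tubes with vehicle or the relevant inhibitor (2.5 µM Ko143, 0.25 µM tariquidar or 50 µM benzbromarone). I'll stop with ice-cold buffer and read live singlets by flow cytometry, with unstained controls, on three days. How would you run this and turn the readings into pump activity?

If this assay gave a wrong answer despite good controls, the hidden step would probably lie between dye entry and fluorescence, since a dim cell could be pumping quickly or cleaving the precursor slowly. Engineered and parental lines could plausibly differ in esterase activity, and unstained tubes would not reveal it. However, each line is compared with itself under inhibitor. Halving cleavage would roughly halve both readings and largely cancel in their ratio. Cleavage competes with efflux, so it can shift the exact value somewhat, but it cannot create inhibitor-reversible dimness without a pump. An inhibitor that directly altered cleavage or fluorescence should also affect the parental cells.

PhenGreen is also quenched by metal ions, so unequal metal content could imitate efflux. The common EDTA pretreatment limits extracellular metals, and remaining intracellular differences are shared by each line's paired tubes. Neither effect is likely to rival the response of an overexpressed transporter.

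The plan should therefore work as written. Use equal cell densities, roughly 0.5 million per mL, with matched DMSO and no serum. Add inhibitor about 5 to 10 minutes before the dye and retain it during loading, pairing Ko143 with ABCG2, tariquidar with ABCB1 and benzbromarone with ABCC1, and testing the corresponding parent alike. Stagger additions so that every tube receives 30 minutes, then keep tubes cold and dark and read promptly in the FITC channel at fixed settings. Subtract each line's unstained median and calculate the activity factor as 100 × (F with inhibitor − F with vehicle) / F with inhibitor. Corrected medians of 1,000 and 200, for example, give 80. Report each day's engineered and parental values, expecting clearly positive values for the former and low ones for the latter, with some endogenous ABCC1 activity possible. These measure inhibitor-sensitive dye exclusion, rather than turnover per pump.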